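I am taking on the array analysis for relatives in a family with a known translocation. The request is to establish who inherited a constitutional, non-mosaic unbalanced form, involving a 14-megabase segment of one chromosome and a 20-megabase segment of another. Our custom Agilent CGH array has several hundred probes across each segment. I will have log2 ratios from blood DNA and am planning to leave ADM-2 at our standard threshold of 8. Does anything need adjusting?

I would worry about 8 if I were hunting variants only two to five probes long. The score scales with the square root of probe count, so those often miss the cutoff, and I would drop to 6 to recover them. Here both segments span hundreds of probes, and any imbalance will be present in every cell. Threshold 8 finds changes like that comfortably. A lower setting would just give me more irrelevant calls to review.

Broad, shallow artifacts can still score well, so I'll keep the amplitude screen. Each large call needs an absolute mean log2 ratio above 0.3, with a third or more of its probes over +0.5 if gained or under −0.8 if lost.

I'll also view each profile, checking both segments whether or not they were called. An unbalanced result should show the expected pairing of gain and loss, and I'll have it confirmed independently before it goes out. The threshold stays at 8.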